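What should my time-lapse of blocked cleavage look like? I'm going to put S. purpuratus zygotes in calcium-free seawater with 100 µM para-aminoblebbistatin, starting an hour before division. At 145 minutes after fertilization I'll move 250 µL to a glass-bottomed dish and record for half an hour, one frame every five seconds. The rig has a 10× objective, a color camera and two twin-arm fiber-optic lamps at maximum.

Best answer. You'll be shining strong, continuous light on cells whose condition is maintained by a small molecule. Whenever that is so, the recording can become a second treatment: if the molecule loses activity under the lamps, the process it was restraining is free to resume.

For you, that process is constriction by myosin II. Expect the film to open on undivided embryos, perhaps elongated or a little flattened at the equator, and then to show furrows deepening within minutes. Some may cleave completely, though the fraction isn't established. It would be easy to blame a bad batch of inhibitor.

You couldn't tell this from the drug's description as photostable, but 5–7 minutes beneath four guides at full brightness can release a 100 µM block with the drug still in the dish. Inactivation is the likely explanation, inferred from how the embryos behave, and lamp heat may play some part.

If you want a film of recovery, photograph the embryos in dim light first and then switch on your lamps. If you want to document arrest, keep the culture under foil, away from the stage. For each time point, take a fresh 200–300 µL, photograph it quickly at low magnification with dim transmitted light, and discard it. Before attempting anything longer, try several exposure times on your rig and compare with treated siblings kept dark at the same temperature.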